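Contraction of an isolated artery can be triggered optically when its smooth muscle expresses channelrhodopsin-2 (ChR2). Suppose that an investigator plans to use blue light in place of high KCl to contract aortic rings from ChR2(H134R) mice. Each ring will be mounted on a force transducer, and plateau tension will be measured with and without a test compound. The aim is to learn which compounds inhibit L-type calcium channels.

The most important choice is the light intensity. It is tempting to turn the lamp up until force is maximal, but at several mW/mm² these rings contract almost fully even with their L-type channels blocked. An effective compound can therefore look inactive. This contraction requires external calcium, which probably enters through ChR2 itself.

Several minutes above 0.1 mW/mm² also raises the pH of isolated aortic cells by up to about a quarter of a unit. Controls lacking ChR2 reveal neither artifact, whereas dim light avoids both.

On a new rig, or with a new vessel type or mouse line, establish the working range as follows.

1. Measure 470 nm irradiance at the position of the tissue.
2. Confirm that 1 µM nifedipine nearly abolishes the contraction to KCl.
3. Record light-response curves in matched rings with and without that dose. Use seven-minute exposures from about 0.02 to 7 mW/mm², closely spaced below 0.2.
4. At each intensity, calculate the blocked fraction as 1 − T(nifedipine)/T(control), where T is plateau tension.
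5. Set the ceiling at the highest intensity giving essentially complete block, with 95% as a starting cutoff. Exceed 0.1 mW/mm² in assays only if block holds and intracellular pH stays stable.

In aorta, nifedipine abolishes contraction below about 0.1 mW/mm², where force reaches at most about 60% of maximum. At 0.05 mW/mm², expect about a third of maximum, steady for roughly 25 minutes. These figures belong to one ChR2(H134R) line with nifedipine as the blocker, and need checking elsewhere.

Make sure that the compounds tolerate blue light, and confirm hits by recording calcium currents, since drugs aimed at other channels also reduce the dim-light response. For routine testing, accept the smaller contraction and use fresh rings at 0.05 mW/mm², with 1 µM nifedipine as the positive control.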